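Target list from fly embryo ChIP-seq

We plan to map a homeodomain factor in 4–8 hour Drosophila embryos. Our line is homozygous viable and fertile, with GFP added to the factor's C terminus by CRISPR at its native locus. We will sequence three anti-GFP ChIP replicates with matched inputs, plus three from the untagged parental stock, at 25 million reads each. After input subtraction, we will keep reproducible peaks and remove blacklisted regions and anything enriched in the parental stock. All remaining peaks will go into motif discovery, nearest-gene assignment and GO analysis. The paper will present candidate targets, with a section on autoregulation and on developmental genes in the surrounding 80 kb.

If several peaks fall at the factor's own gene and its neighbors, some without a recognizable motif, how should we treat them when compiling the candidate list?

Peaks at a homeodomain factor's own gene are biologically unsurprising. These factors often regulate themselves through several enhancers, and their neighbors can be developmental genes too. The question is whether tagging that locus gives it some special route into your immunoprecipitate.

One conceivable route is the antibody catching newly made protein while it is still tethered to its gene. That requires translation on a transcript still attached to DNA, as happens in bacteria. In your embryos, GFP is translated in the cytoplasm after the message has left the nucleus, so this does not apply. Another is extra DNA. That would be a real worry if the tag came on a large genomic transgene, because reads from the added copy would map back to the gene and its neighbors. Extra copies scale up both ChIP and input, so subtraction could leave inflated background that passes for peaks. But you added GFP to the existing gene by CRISPR. The surrounding 80 kb has the same copy number as in the parental stock, and your untagged ChIPs control for background there as well as they do anywhere else.

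Missing motifs do not single these peaks out either. Homeodomains use short, weak sites and often bind with partners, so I would expect some real peaks without a clear match throughout the genome.

Keep every peak that passes your filters, with or without a motif, and carry it into motif discovery, gene assignment and GO analysis as planned. Present the factor's own gene as a candidate for autoregulation and its neighbors as candidate targets.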